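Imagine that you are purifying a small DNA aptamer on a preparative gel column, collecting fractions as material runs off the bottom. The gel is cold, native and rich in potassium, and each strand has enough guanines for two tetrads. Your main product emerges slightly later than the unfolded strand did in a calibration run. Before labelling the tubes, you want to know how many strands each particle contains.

Elution times arise as molecules work through a mesh, so they reflect shape as well as size and charge. Loop topology alone can delay a two-tetrad monomer until it emerges after unfolded DNA, among multimers. To count strands, take your fraction to the spectrometers. A monomer should show several imino peaks above 12.0 ppm, lose all imino signals immediately in D2O, and retrace its melting curve on slow cooling. Its peaks gain relative intensity when you dilute DNA or potassium tenfold. Melt at the fraction's own concentration, because concentrating it for NMR can create multimers.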